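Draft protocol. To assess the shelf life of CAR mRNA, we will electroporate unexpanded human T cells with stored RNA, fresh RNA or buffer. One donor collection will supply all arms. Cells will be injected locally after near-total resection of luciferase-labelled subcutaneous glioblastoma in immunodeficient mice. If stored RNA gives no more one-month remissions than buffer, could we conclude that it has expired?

Comments. Donor variation would be most readers' first worry, but a single collection supplies every arm.

The weakness lies in defining potency as an advantage over something that may be potent already. An active baseline makes good material look spent. In some leukaemia cells, for example, the supposedly inactive partner of a kinase inhibitor kills more than the drug does, for reasons unknown, and so cannot serve as its background.

Our equivalent is the buffer arm, whose T cells could lead us to discard sound RNA. Even fresh RNA would probably fail this test.

In this model, unexpanded cells lacking a CAR can clear approximately 80–100% of tumours. The figure is imprecise, but leaves too little headroom for remission to establish expiry. Please amend the draft:

1. Define potency primarily by change in log bioluminescence during days 2–8 against mock cells, imaging after surgery and every 48 hours.
2. Consider two doses of cells expanded for about five days, the regimen for which this window is known.
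3. Pilot the donor, including saline, and confirm that fresh RNA separates early from buffer before judging stored RNA.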